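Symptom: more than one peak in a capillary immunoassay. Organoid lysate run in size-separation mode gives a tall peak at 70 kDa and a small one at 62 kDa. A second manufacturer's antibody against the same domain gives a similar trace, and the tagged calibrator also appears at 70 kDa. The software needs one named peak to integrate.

Test both peaks before naming either. Antibodies to one domain can share a prominent cross-reaction, and tags can delay migration beyond their mass, so the calibrator may coincide with the wrong peak. Your target could be the small one.

Run verified knockout or knockdown lysate against control at equal concentration, using both antibodies and another against a distant region. Include lysates from untagged and empty-vector transfections. Integrate the peak that shrinks upon depletion with every antibody and matches the untagged product. A peak that withstands effective depletion is probably nonspecific, however tall.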